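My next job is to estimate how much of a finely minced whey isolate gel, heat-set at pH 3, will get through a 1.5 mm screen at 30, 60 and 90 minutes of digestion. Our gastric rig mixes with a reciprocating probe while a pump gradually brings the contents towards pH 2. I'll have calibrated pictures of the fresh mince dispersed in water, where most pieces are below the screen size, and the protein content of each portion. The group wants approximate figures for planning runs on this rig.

Normally I would compare fragment sizes with the opening and predict that a mince this fine goes through. Is there any reason not to do that here?

The gel gives me a moment's pause. When pH 3 whey mince is tumbled in a digest started at pH 3, pictures of diluted fresh material overpredict passage. About a fifth of the nitrogen stays on the screen from 30 to 90 minutes, exactly the period I'm being asked about. On a tumbler, I would sieve duplicate digests and measure filtrate nitrogen.

But our rig combines a reciprocating probe with gradual acidification towards pH 2. Under those conditions nearly all of this gel passes by 30 minutes, and I need nothing earlier. Stronger shear could be the reason, and so could greater pepsin activity. I don't have to settle that, because the expected passage is the same either way.

So I'll do the ordinary job. First, I'll check the scale on the pictures and measure the separate fragments. Second, I'll compare the size distribution with the 1.5 mm opening to confirm that this batch is the fine mince described. Third, I'll assign near-complete passage to all three times. Fourth, I'll convert that into an amount by multiplying each portion's protein content by the fraction passing, which is close to one. For a portion holding a gram of protein, the group can plan on nearly a gram getting through.

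In the write-up I'll call these image-based estimates and name the mixing and acidification, so that nobody carries them over to tumbled tubes. I won't suggest that fuller passage makes our rig more like a real stomach, because it doesn't show that. Nor will I describe the protein as fully hydrolysed, which would take a separate measurement of free amino groups.

I'm going ahead with the pictures and giving the group near-complete passage at 30, 60 and 90 minutes.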